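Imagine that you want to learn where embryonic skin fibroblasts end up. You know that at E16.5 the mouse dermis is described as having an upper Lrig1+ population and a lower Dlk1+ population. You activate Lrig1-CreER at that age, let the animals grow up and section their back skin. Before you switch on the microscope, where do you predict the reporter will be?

If you said only the upper dermis, you could miss an entire layer. The answer depends on recombination efficiency. Sparse induction lights up mostly arrector pili and dermal papilla. Efficient induction marks papillary dermis too, along with many sheath cells, reticular fibroblasts and the odd Sca1+ cell in the fat. We do not yet know why, and the evidence is modest. So run a pilot litter and count what fraction of PDGFRα+ cells is labelled in each compartment. Keep animals with reticular label, and test leakiness in uninduced mice.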